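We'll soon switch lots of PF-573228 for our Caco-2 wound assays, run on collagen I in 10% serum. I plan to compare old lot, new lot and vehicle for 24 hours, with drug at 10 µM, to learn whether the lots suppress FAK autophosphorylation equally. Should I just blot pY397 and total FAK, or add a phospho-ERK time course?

Inhibiting one member of an interconnected pathway can send later members in unexpected directions, perhaps by easing feedback. In Caco-2, this drug can leave phospho-ERK above control from the first hour to the next day while FAK is inhibited. Other labs' findings vary, so anyone making a claim about ERK should check it early and late.

To mislead you, though, that rise would have to enter your conclusion, with ERK either assumed to fall or used to report on FAK. Your question concerns autophosphorylation, which pY397 measures directly, whatever ERK does. Take the simpler route: run replicate lysates side by side, and compare each lot's pY397/total FAK ratio relative to vehicle.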